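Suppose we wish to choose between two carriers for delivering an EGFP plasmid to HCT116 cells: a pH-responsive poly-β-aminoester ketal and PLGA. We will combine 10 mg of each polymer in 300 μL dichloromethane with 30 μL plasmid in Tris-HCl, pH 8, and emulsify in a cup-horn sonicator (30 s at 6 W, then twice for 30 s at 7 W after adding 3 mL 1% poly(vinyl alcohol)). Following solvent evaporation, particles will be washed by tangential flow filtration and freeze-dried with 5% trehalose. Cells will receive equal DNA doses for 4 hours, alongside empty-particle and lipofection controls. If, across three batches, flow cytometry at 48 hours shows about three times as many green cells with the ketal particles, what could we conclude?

The main concern is that sonication and contact with dichloromethane could nick or shear the plasmid. To explain the result, this would have to leave roughly three times as much expressible DNA in one carrier as in the other. Some difference is possible, since an amine-bearing polymer may complex and protect DNA better than PLGA. However, the sonication is brief, indirect and low in power, plasmid commonly survives such double emulsions in usable form, and nicked circles still express. Damage common to both preparations would lower both signals without reversing their order, and any protection by the ketal would be a real advantage of that carrier.

Autofluorescence or particle scatter could also create apparently green cells, but the empty-particle controls set that gate, while lipofection confirms that the plasmid and cells can produce EGFP.

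A consistent threefold difference above those backgrounds therefore supports choosing the ketal. Prepared this way and given at equal DNA dose, it transfects about three times as many HCT116 cells as PLGA. The result does not identify pH responsiveness as the cause, since uptake, release rate and DNA protection could all contribute, but that distinction is unnecessary for choosing between the carriers.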